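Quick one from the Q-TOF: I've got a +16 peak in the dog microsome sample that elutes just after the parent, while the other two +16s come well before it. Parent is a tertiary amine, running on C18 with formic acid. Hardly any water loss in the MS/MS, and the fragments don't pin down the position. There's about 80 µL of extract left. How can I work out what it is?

It's most likely the N-oxide. Tertiary amine N-oxides often elute just after the parent under acidic conditions and lose little water, whereas hydroxylated metabolites usually elute earlier. Titanium(III) chloride reduction is the quickest test.

1. Check your existing data for loss of a hydroxyl radical (17.003) or the amine as a hydroxylamine, and for in-source oxygen loss (15.995) at that retention time. These support an N-oxide, but their absence doesn't exclude one.

2. Take two 15 µL aliquots. Add about 2 µL of commercial titanium trichloride solution in hydrochloric acid to one, and matching acid to the other. Leave them on ice for one to two hours, then dilute, spin and inject. An N-oxide should disappear while the hydroxylated peaks remain. The parent should rise, although a large parent peak can hide that.

3. Confirm by treating parent stock with about one equivalent of mCPBA in cold dichloromethane for 30 minutes. Evaporate, redissolve and compare retention and MS/MS, including a co-injection. This costs almost no extract.

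If the peak survives reduction, rerun with deuterium oxide in the mobile phase. Hydroxylation on carbon adds one exchangeable hydrogen relative to the parent, while an N-oxide adds none. If your compound contains a thioether, its sulfoxide can mimic both results.

Keep the remainder frozen and avoid heated drying, since N-oxides can revert to parent.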